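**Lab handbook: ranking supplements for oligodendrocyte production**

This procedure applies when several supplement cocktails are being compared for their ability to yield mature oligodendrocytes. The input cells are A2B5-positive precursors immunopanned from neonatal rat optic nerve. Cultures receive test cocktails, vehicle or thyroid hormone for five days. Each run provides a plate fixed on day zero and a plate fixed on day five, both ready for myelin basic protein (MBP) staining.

Rank the cocktails by the percentage of MBP-positive cells on day five. A different readout is needed for adipose stromal cells given Sox10, because they already contain some MBP and gain O4 without converting. Those cultures require myelin-associated glycoprotein plus morphology, after at least three to four weeks. Optic nerve precursors already belong to the lineage and turn on MBP as they mature, so the standard assay applies.

1. Permeabilize and stain both plates for MBP and nuclei. The antigen is intracellular, and day zero records any mature cells carried through purification.
2. Set one threshold using wells without primary antibody, because vehicle wells may contain spontaneously differentiated cells.
3. Confirm that thyroid hormone increases MBP staining over vehicle, which shows that the batch can respond.
4. Image preset fields under coded labels to prevent biased selection.
5. Calculate 100 × MBP-positive cells / intact nuclei, and compare with vehicle across independent preparations to allow for batch variation.
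6. Report total nuclei, because loss of immature cells can inflate the percentage.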